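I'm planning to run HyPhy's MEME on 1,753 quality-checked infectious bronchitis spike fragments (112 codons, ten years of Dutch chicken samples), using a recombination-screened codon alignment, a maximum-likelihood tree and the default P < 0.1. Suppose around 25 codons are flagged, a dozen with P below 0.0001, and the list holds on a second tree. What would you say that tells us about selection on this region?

Let's follow the virus through a flock. Its spike must keep binding cells while meeting antibodies from vaccination and earlier infections. A substitution may help in one lineage or flock and be useless or harmful elsewhere. MEME looks for that kind of history, asking whether amino acid changes outpace synonymous changes at a codon on some fraction of branches.

Could chance give us this list? With 112 tests at 0.1, we would expect roughly 11 false positives if every codon were neutral, and fewer when many are constrained. That matters for the marginal members of our 25. At 0.0001, however, we expect only about 0.01, and we have a dozen. All of those clear a Bonferroni threshold of about 0.00045, so multiple testing cannot explain the main result.

Could we have reconstructed the wrong history? Coronaviruses recombine, and short fragments give uncertain trees, so one inherited change can look like several independent ones. But we have screened for recombination, and the list survives a second tree. Residual errors could affect an individual codon, but are unlikely to produce a dozen such strong signals.

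Is the sampled virus still carrying the record we want? Swabbing and storage do not rewrite its consensus sequence. Some samples may contain live vaccine descendants adapting to chickens, which would affect our account of what drove selection, although it would still be selection on spike.

We therefore have strong evidence of episodic positive, or diversifying, selection in this region, with about a dozen well-supported codons and the rest as candidates to report with adjusted P values. This means selection at particular sites on some branches, and is compatible with purifying selection across much of the fragment. Immune pressure is a plausible driver, but MEME alone cannot identify the cause or show that vaccination was responsible.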